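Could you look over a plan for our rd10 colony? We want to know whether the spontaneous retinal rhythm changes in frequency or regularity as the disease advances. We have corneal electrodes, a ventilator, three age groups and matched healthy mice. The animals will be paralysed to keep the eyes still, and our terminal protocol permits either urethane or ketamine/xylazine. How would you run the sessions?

Use ketamine/xylazine for every age group and control. Urethane is convenient for long sessions, but it alters both things you want to measure. In rd1 mice it gives a tall peak at 7-8 Hz, roughly 1 Hz wide. Ketamine/xylazine gives a peak at 10-15 Hz, about 5 Hz wide, even with paralysis and ventilation. That frequency agrees with isolated retina, where blocking NMDA receptors, as ketamine does, leaves the rhythm unchanged.

1. Give ketamine at 87.5 mg/kg and xylazine at 10 mg/kg intraperitoneally. This lasts about an hour, so supplement earlier with 10% ketamine doses. Omit benzodiazepines, since diazepam nearly abolishes the rhythm. Isoflurane and barbiturates are also suspect.
2. Establish the top-up schedule in unparalysed mice, because paralysis hides reflexes. Secure surgical anaesthesia and ventilation before giving pancuronium (0.4 mg/kg intraperitoneally). Monitor heart rate continuously and supplement at any sign of arousal.
3. Gradually slow ventilation to 60 breaths per minute on pure oxygen while monitoring gas exchange. The rd10 rhythm lies near 5 Hz, uncomfortably close to breathing artefacts at 1-3 Hz.
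4. Fix the head, tape back the whiskers and record in darkness at 0.1-500 Hz, sampling at 2 kHz.
5. Filter five-second epochs at 1-45 Hz, discard those with artefacts and average the spectra for each eye.
6. Fit log power with an aperiodic background plus Gaussian peaks. The mean gives the frequency, and 2.355 standard deviations gives the full width at half maximum. Report medians and spread across animals at each age.
7. Verify that healthy mice lack the peak and that it follows neither breathing nor heartbeat.

The evidence on anaesthetics is limited, comes from rd1 and includes no awake animals. Check your frequencies against isolated rd10 retina if you can, and never pool sessions run under different anaesthetics.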